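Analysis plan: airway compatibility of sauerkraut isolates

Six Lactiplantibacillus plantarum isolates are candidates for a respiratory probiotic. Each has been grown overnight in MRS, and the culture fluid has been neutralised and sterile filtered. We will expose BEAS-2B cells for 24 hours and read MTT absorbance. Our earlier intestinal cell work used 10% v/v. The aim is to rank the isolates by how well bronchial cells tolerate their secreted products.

Rank the isolates only at doses where uninoculated MRS leaves BEAS-2B viability at 90% or more. Roughly 3% broth can halve this line's MTT signal in a day, whereas H69 cholangiocytes need about ten times as much. Our intestinal dose therefore cannot be carried over.

A pilot will test pH-matched sterile broth in twofold steps from 4% to 0.0625%, using the medium, seeding density and exposure time of the main experiment. Viability will be calculated as 100 × (treated − blank)/(untreated − blank). The highest concentration meeting the 90% criterion becomes the ceiling. It may fall below 1%, although guidance on broth tolerance is thin and our own curve will decide.

Within that limit, each isolate's score will be its viability divided by broth viability at the same dose. We will not calculate scores above the ceiling, because dividing by a badly damaged control magnifies noise and could scramble the ranking.

All curves will also be plotted relative to untreated cells. An isolate that tracks the broth curve will be reported as showing no additional toxicity over the tested range.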